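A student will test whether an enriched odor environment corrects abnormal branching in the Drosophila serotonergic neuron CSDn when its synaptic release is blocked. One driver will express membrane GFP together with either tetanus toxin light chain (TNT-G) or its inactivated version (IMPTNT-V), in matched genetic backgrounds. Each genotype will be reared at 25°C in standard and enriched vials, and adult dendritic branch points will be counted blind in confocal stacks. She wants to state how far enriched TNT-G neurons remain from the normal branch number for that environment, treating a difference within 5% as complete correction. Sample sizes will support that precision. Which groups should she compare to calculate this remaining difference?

Start with what the word normal has to mean here. Enrichment may change branching even in a healthy neuron, so the reference flies must also come from enriched vials. Using standard vials would mix the effect of the environment with whatever defect remains. Comparing TNT-G flies across the two environments shows whether they improve, but not how far they still have to go.

The natural reference is then the enriched IMPTNT-V group. It shares the driver and background and makes nearly the same protein, so it is the right control for asking what the toxin's cutting activity does. However, these neurons still make a foreign protein throughout development. Losing the ability to block release does not guarantee that the protein leaves branching untouched, and none of the four planned groups can check that.

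For a large effect, this might hardly matter, but her margin is only 5%. Suppose, purely as an illustration, that normal neurons have 100 branch points, IMPTNT-V neurons have 92 and TNT-G neurons have 90. She would find a gap of about 2% and declare complete correction, although the true shortfall is 10%. More flies would only measure the wrong gap more precisely.

Other worries are already handled. Blind counting protects against expectation, matched backgrounds limit inherited differences, and a shared temperature keeps driver activity comparable. GFP is also foreign, but every counted neuron needs it, so GFP alone is the closest measurable version of normal.

She should add background-matched flies carrying only the driver and GFP, and compare enriched TNT-G with this enriched group. Divide their difference by the GFP-only mean, calling correction complete only if the confidence interval lies within ±5%. Keep IMPTNT-V as the control for toxin activity. It may well prove harmless, but a small shift is a real risk at this margin.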